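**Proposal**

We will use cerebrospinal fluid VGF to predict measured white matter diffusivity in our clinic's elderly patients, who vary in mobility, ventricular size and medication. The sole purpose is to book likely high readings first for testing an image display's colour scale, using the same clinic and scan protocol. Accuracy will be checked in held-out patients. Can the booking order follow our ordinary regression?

**Review**

Overfitting is the usual objection, but your held-out patients will reveal it.

Your patients do vary in a trait that can feed both measurements, and such traits can create correlations that pass for biology. Larger ventricles may dilute VGF while inflating diffusivity. A claim about tissue damage would therefore require refitting with head-size-adjusted ventricular volume.

However, that only misleads someone who interprets the slope. You need high readings, and one raised by fluid tests a colour scale just as well as one raised by injury. Any ventricular contribution should carry over to patients from the same clinic. Keep the ordinary regression, with no ventricular adjustment, and if its held-out accuracy is adequate, book patients in descending order of predicted diffusivity.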